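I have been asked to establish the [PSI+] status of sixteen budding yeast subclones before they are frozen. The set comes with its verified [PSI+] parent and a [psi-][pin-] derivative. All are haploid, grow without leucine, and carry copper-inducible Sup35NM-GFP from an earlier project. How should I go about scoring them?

Imaging is the obvious route, though it means taking a tag's distribution for the protein's. That misleads when enough tag comes away, still shining, to hide the aggregates. This is probably why [PSI+] strains usually look diffuse with Sup35NM-mCherry, and why that fusion can't establish [psi-].

These strains carry the GFP fusion, however, which does reveal existing aggregates in this yeast. I have no reason to rebuild it or hunt for fragments.

I'll do the standard assay, inducing the whole set with 50 µM copper sulfate just long enough for clear foci in the parent. Then I'll compare each subclone's fraction of cells with foci against both references, tallying rings and rods separately. With foci showing in the parent, diffuse subclones score as [psi-].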